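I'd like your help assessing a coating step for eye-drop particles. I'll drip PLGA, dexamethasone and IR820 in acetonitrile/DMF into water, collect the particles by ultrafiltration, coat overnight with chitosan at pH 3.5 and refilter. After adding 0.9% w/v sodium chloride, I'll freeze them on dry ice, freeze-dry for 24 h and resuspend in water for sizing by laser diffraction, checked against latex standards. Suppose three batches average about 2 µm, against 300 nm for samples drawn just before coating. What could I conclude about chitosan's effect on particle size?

Let's follow both samples to the instrument. The 300 nm particles were drawn before coating, while the 2 µm particles were also acidified, refiltered, salted, frozen and dried. Could the coat itself fill that gap? We would need a shell 850 nm thick and roughly 300 times the original volume, whereas adsorbed chitosan usually adds tens of nanometres. We are almost certainly seeing aggregates.

Freeze-drying from saline suits solutes that simply redissolve. Our particles need to stay apart, and we have no sugar glass to separate them. Growing ice crowds them into brine approaching 23% salt, which screens chitosan's charge. The salt then crystallises, leaving particles pressed together, often irreversibly. That can easily produce micron-sized clumps in every batch, and latex standards would only confirm that the instrument works.

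Chitosan could also bridge particles during coating, but that would give the same final reading.

We therefore can't conclude anything about chitosan's own effect on size. The whole process yields 2 µm material, most likely through aggregation during freeze-drying. We should size samples just after coating and refiltering, alongside a chitosan-free batch treated identically, and again after drying. For the formulation, we should try 5–10% trehalose or sucrose in place of the salt and adjust tonicity after reconstitution.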